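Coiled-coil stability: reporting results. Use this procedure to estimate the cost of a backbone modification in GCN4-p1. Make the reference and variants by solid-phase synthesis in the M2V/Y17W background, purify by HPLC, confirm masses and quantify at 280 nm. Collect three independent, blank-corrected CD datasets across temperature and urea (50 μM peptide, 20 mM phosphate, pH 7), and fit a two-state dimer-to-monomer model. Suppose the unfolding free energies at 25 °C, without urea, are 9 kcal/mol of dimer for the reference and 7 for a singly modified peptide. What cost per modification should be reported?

Report a destabilization of **1 kcal/mol per modification**, equivalent to 2 kcal/mol of dimer, relative to the M2V/Y17W reference at 25 °C and pH 7 without urea.

The unfolding free energy falls by 9 − 7 = 2 kcal/mol of dimer. GCN4-p1 is a homodimer, so a peptide with one modification contributes two modified residues to each folded molecule. Dividing by two gives the average cost of each. The dimer-to-monomer fit already accounts for peptide concentration, and both values refer to the same standard state, so no further correction for working at 50 μM is needed.

The reference differs from the natural sequence at two positions, which raises the question of whether it is a fair host for the measurement. Both peptides carry those substitutions, however, so any stability they add or remove cancels in the subtraction. To alter the cost, they would have to change the fold or interact appreciably with the modified residue. Position 17 lies outside the hydrophobic core, where replacing tyrosine with tryptophan exchanges one exposed aromatic side chain for another. Position 2 is at the frayed amino terminus, in a heptad a position, where valine is already the usual residue in this peptide. The core leucines and Asn16, which favors the dimer, are untouched. There is therefore little reason to expect a different fold, and the background is a suitable reference.

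Give both fitted free energies alongside the difference, and identify the position and type of modification, since the cost can vary along the helix. Obtain the standard error of each free energy from the three independent datasets, combine the two in quadrature, and halve the result to give the uncertainty on the reported 1 kcal/mol per modification.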